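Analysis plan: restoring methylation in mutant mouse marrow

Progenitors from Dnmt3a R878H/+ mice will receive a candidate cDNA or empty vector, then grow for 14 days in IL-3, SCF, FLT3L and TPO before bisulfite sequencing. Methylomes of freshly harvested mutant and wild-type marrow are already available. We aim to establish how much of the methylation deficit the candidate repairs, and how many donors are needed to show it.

Expected baseline. We expect the empty-vector arm to finish above fresh mutant marrow. R878H is dominant negative, but heterozygotes keep some DNMT3A activity and partly remethylate in culture, probably because these conditions sustain high DNMT3A expression. Using fresh marrow as the baseline would therefore exaggerate rescue and leave us with too few donors.

Regions. Hypomethylated regions will be called once, from fresh mutant against fresh wild type, and scored in all cultured arms. With fresh means M and W, each sample's fractional correction is (sample − M)/(W − M).

Pilot. An empty-vector culture lasting all 14 days will supply f, the fractional correction due to culture. The expected control is C = M + f(W − M). If no pilot is possible, we will consider 0.25 to 0.5 and design for 0.5, recognising that this range is a guess.

Sample size. Power will be calculated for treated minus control. Because overexpressed DNMT3A or DNMT3L brings these cells to about wild-type levels, W − C is the largest likely effect. For that endpoint and constant variance, donor numbers rise by about 1/(1 − f)² over a design based on the fresh gap, which is fourfold at f = 0.5.

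Primary outcome. We will report (treated − C)/(W − C), replacing the predicted C with the measured control harvested on the same day.

Validation. Wild-type DNMT3A will be the positive control. The candidate will also be tested in Dnmt3a-null cells, where controls should barely move and a cofactor that needs DNMT3A should fail. If null controls gain methylation, we will inspect coverage of the deleted exons for cells that escaped deletion.

Limits. Evidence for the rise comes from two genotypes, few replicates and one culture system, and its mechanism is inferred. Any change of medium or duration will require a new pilot.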